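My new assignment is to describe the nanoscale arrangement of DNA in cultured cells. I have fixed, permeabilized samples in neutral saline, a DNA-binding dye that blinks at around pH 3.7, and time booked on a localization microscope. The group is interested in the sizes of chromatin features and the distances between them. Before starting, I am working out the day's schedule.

These images are built from flashes recorded in acid, so they capture whatever acidification has done to the nucleus. Done all at once, it can cost roughly two-fifths of the volume within ten minutes, even after fixation and in almost pure water. Spread over hours, it deforms much less and gives more usable flashes. My morning therefore starts with sealing stained cells in fresh PBS plus 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, which gradually makes acid. I'll image three to five hours later, once a parallel sample nears pH 3.7.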